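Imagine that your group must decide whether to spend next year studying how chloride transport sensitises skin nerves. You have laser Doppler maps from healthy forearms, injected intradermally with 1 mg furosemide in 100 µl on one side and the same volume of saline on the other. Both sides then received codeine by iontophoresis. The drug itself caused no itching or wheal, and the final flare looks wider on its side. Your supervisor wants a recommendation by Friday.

A hurried recommendation would call that sensitisation, and could commit a year to a flare that the pretreatment made by itself. Vessels can dilate in skin that neither itches nor swells. That much saline gives around 3 cm² of flare, and a milligram of furosemide adds another 3–4 cm².

So ask for the two missing conditions, drug alone and saline alone, on opposite arms. Scan about 25 cm² before injection, each minute for ten minutes, and at the delay used for codeine. Measure the contiguous area exceeding each site's baseline mean plus two standard deviations. Then calculate, for each person:

(drug with codeine − saline with codeine) − (drug alone − saline alone).

If this is near zero, your maps do not demonstrate sensitisation. Even a positive value needs care, because overlapping flares need not add linearly. Nor have you implicated chloride transport, since injectable furosemide is alkaline and you lack a pH-matched vehicle.

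Laboratories disagree about these responses, so check them in your own volunteers. On Friday, recommend that pilot before committing the year.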